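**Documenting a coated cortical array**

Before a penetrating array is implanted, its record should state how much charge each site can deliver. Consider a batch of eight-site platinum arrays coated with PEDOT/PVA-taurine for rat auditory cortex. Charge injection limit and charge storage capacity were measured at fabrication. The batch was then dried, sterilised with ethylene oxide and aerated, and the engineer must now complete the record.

The recorded limit must come from sterilised, fully rehydrated arrays. This processing tends to reduce injectable charge while initially sparing storage capacity, so neither fabrication data nor voltammetry will serve.

Repeat the original saline test with charge-balanced biphasic pulses of phase width t. Find the current I at which the voltage ending the cathodic phase, corrected for access voltage, equals −0.6 V against Ag/AgCl. Record I × t/A, where A is geometric area. Because supporting data are few, establish the loss by comparing each array with itself. Tissue limits require checking after implantation.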